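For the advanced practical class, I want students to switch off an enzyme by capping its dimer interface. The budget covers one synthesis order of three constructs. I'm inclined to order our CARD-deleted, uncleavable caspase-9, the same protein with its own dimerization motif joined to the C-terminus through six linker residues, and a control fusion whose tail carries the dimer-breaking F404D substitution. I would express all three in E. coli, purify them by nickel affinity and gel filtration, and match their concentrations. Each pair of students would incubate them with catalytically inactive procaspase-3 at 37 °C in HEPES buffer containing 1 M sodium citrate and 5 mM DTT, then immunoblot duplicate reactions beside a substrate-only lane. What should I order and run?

Without its CARD, my caspase-9 depends on citrate to drive dimerization. That is normally a way to get as much activity as possible, whereas I need a small tethered motif to compete with the dimer. The risk is that 1 M citrate overwhelms the cap and all three proteins look alike. Still, citrate should favour burial of the same hydrophobic surface by the tail too, and tethering should put the tail at a much higher local concentration than a second enzyme molecule. I think inhibition is plausible, though I can't predict how complete it will be. Dropping the citrate would probably leave even the parent nearly silent.

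Six linker residues sounds short, but the native motif around F404 lies only about ten residues from the C-terminus. Those residues and the linker should give the copy a reasonable chance of folding back. The tail might instead stick to other molecules, although gel filtration will expose gross aggregation in the purification buffer. The F404D tail tests whether merely extending the terminus harms the enzyme, and because the substitution is only in the tail, that control keeps its own interface intact.

Being uncleavable shouldn't prevent activity, since caspase-9's long intersubunit linker lets it work without processing. The inactive procaspase-3 cannot cleave itself or amplify a weak signal, so its fragments should report caspase-9 directly, with the substrate-only lane showing any prior breakdown. The readout is less comfortable with my buffer than the enzyme is, however. SDS gels need fairly low salt, and roughly 3 M sodium could distort the lanes enough to hide a partial difference.

I'll order the three constructs and run the reactions as planned. Students will dilute each reaction about tenfold into sample buffer before loading, with the substrate-only sample treated identically.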